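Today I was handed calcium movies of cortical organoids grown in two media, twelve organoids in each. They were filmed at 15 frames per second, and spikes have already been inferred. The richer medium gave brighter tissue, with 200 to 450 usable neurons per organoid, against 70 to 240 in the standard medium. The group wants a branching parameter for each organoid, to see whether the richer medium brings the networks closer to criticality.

Before comparing media, I need to plot the branching parameter m against neuron count for every organoid. Following a fixed set of cells through slow frames pulls m down, even with multistep regression, which is meant to tolerate subsampling. If I kept every cell, the richer medium could win on brightness alone.

So I will draw many random subsets at several sizes. For each, I sum spikes per frame into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k. The lags stay the same throughout and cover several decay times. Nonstationary recordings come out first.

With the media labels hidden, I will pick one count where the curves level off and average each organoid's draws there. I expect to need at least 125, with severe underestimates below about 100, but those figures rest on one model, so my curves decide. Smaller recordings get excluded and tallied by medium.

Matching is an untested precaution, so I will repeat the comparison at other counts and call my values probable lower bounds.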